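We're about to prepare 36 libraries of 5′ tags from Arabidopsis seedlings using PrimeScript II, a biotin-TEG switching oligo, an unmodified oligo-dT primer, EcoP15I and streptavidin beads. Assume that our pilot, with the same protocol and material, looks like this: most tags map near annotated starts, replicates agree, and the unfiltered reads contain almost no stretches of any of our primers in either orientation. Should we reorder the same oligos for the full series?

Yes, reorder them as they are. In this kind of library, an unmodified oligo-dT primer is normally expected to give byproducts containing its own sequence, which is why a new design would carry 5′ biotin-TEG on that primer too. For an existing design, the decision rests on whether that sequence is common in unfiltered reads, searched in both orientations. In the pilot you describe it is rare, so there is little for the modification to remove. Keep the unmodified primer and prepare all 36 libraries with the pilot protocol.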